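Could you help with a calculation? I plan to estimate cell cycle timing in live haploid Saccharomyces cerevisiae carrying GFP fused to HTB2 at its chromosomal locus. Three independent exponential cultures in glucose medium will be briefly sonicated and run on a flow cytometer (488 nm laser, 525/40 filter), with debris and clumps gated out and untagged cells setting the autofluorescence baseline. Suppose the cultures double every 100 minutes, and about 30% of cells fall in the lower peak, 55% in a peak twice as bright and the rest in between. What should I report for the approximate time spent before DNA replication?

Let's begin with what the detector sees, which is mature GFP on histone H2B. Histone synthesis is concentrated in S phase, so fluorescence should roughly double with DNA. Could the tag break that relationship? If it did, or if we were merely measuring size-dependent autofluorescence, we would expect a broad smear or oddly spaced peaks. Two peaks at a twofold ratio, above the untagged baseline, argue against that, and a 100-minute doubling time suggests little harm.

We also need to consider timing offsets. GFP takes time to mature, so some early S-phase cells remain in the lower peak. Conversely, attached G1 pairs can appear in the upper peak, although sonication reduces this. These effects could shift our estimate by roughly ten minutes, which limits precision without undermining an approximate answer.

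Now we convert the fraction into time. Multiplying 30% by 100 minutes gives 30 minutes, but exponential cultures contain more young cells than old ones, because each division makes two newborns. For the first phase of the cycle, we use t = −T × log₂(1 − f/2). With T = 100 minutes and f = 0.30, we get −100 × log₂(0.85), or about 23 minutes.

We should report roughly 25 minutes before DNA replication, about a quarter of the cycle, stating that 30% of cells were in G1 by Htb2-GFP and that we corrected for age distribution. This is a population average, with daughters spending longer in G1 than mothers.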